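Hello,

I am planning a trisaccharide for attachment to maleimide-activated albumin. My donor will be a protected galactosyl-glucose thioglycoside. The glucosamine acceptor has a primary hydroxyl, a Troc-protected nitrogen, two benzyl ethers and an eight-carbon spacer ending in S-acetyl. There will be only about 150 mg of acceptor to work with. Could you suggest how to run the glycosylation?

Hello,

An amino sugar makes people worry that nitrogen will compete with the alcohol, but yours is masked as a carbamate. I would ask instead whether a group that must survive could respond to the reagent that starts the reaction. Weak reactivity is poor protection while that reagent is still unspent, and a long tether doesn't hide anything from a dissolved reagent.

In your case the thioglycoside promoter would probably attack the spacer's thioester too, and you could lose your small stock for hardly any trisaccharide.

With a thioester on the acceptor, avoid adding NIS/TfOH or p-TolSCl/AgOTf to the combined partners. Let the donor use up the promoter first, which can turn a near failure into a yield of roughly 70%. Dry the donor over sieves at 0.1 M in dichloromethane and cool to −78 °C. Add 3 equivalents of AgOTf, followed five minutes later by 1.0 equivalent of p-TolSCl. Any surplus would be left waiting for your acceptor. Check that the colour has faded and the donor spot has gone, then add 0.9 equivalent of acceptor and warm to −20 °C over an hour. Try this on 15 mg, and verify the product mass and intact thioester before committing the rest.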